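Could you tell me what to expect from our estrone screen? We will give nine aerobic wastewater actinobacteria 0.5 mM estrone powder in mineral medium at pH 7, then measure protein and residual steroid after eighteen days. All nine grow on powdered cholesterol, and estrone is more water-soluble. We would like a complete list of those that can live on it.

You are carrying one method over to nine new pairings. Inherited conditions tend to shortchange whichever candidates they fit least. In simulations, one charge adjustment can serve magnesium adequately yet understate calcium binding, creating a false preference. Powder might likewise serve only some of your isolates, so your list could come out too short.

That remains a suspicion for estrone. However, a bacterium that takes cholesterol unaided can need a solubilizer for more soluble testosterone, so neither of your reassuring facts settles it. Needs vary by pair, and carriers are not equivalent. Compare estrone alone, with 0.5–1.5% methyl-β-cyclodextrin and with 0.05–0.5% tyloxapol, at tolerated levels, each with steroid-free and uninoculated controls. List every isolate that reproducibly grows and removes estrone under any of them.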